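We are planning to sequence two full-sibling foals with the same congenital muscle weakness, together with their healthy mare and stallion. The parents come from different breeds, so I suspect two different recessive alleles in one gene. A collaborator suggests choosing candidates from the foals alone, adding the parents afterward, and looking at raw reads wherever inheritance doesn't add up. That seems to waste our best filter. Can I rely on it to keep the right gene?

You can rely on it to prevent one specific loss. If you insist on one variant called in the mare and another in the stallion, a missed call in either removes the true gene without warning. Selecting on the foals keeps that gene, provided both variants are called in them and meet your criteria, because the parents' calls play no part in the selection. You still use inheritance, just later.

Looking at reads offers less of a guarantee. It can expose an uncalled allele, but seeing nothing in a handful of reads does not clear a parent.

Here is how I would proceed.

1. List all genes in which both foals carry the same two or more heterozygous variants, each below 0.01 in horse population data. Admit splice-region variants and genes with no recorded disease role.
2. Mark each variant as coming from the mare, the stallion, both or neither. Keep pairs containing a variant in the last group.
3. At those sites, examine the alignments of both parents before rejecting anything.
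4. Sanger sequence the plausible pairs in all four horses to establish whether each parent contributed one allele. If a variant looks likely to alter splicing, test RNA from a tissue that expresses the gene.
5. Assess your caller. The loss is established for an ATG12 variant in human exomes, which tells us little about its frequency in equine data. In any family you have sequenced, collect well-supported rare variants shared by the offspring and called in neither parent, then review the parental reads. If any parent is plainly a carrier, give up parental calls as grounds for automatic exclusion.

However that assessment turns out, follow your collaborator's advice for this family and start with the foals.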